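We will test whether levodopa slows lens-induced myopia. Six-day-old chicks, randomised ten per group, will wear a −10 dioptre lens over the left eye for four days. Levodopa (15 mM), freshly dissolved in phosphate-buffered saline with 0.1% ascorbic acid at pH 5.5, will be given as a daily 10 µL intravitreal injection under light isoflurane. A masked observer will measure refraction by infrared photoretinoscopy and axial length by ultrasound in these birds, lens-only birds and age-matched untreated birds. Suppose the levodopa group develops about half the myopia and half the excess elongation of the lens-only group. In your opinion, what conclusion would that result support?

I start with what the instruments see. Photoretinoscopy reports the eye's focus, which accommodation or corneal changes could shift, while ultrasound reports distances between tissue boundaries. Halving both myopia and excess elongation points to a real structural effect. A thicker choroid could push the retina forward and contribute to both, so I'd check the scleral echo if it is resolved, but a transient change of tens of micrometres would fall short of half an elongation likely to be roughly 0.3 mm.

Next I ask what I'd see if levodopa were inert. The treated birds would still have had anaesthesia, four punctures and acidic ascorbate, which the lens-only birds lack. Could those halve the response? A few minutes of anaesthesia and lens removal is small against a day of defocus, provided recovery is quick and lenses are promptly replaced. Ten microlitres into roughly 200 µL of vitreous dilutes the ascorbate to about 0.3 mM, within the range found in ocular fluids, and the mild acidity should be readily buffered. Puncture can slow growth somewhat through leakage or inflammation, but chick eyes ordinarily go on compensating strongly for negative lenses during daily saline injections. Without active drug, I'd therefore expect myopia close to the lens-only value. Levodopa, meanwhile, starts at roughly 0.7 mM in the vitreous and feeds the synthesis of dopamine, an established brake on eye growth.

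I would conclude that this intravitreal levodopa treatment slows lens-induced myopia and axial elongation in chicks by about half over four days, with levodopa much the likeliest cause. Strictly, that figure belongs to the whole injected preparation. A vehicle-injected, lens-wearing group would measure the procedure's share and is worth including for a drug-specific estimate, but I wouldn't expect it to overturn the conclusion.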